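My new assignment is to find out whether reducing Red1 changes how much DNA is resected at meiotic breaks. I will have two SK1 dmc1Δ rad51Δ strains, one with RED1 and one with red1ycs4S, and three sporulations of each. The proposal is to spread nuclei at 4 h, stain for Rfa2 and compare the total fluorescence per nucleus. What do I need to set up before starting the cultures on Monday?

Above all, I need DNA samples, because fluorescence alone won't answer this. In this background, Rfa2 forms large clumps in DAPI-poor areas as well as foci and short tracks, and the clumps become more common when Red1 is reduced. They are frequent even in rad50S cells, which cannot resect their breaks. A brighter mutant nucleus therefore wouldn't prove more resection.

1. I will collect cells for genomic DNA at 0 h and 4 h from the same flasks that supply the spreads, and sporulate matched rad50S strains alongside them.

2. I will digest the DNA and probe a Southern blot for the CCT6 hotspot. Resection smears the break band. Long tracts also leave restriction sites single-stranded and uncuttable, giving bands above the parental one.

3. For each lane, I will divide the signal in those upper bands by the total lane signal, then subtract the same fraction at 0 h.

4. I will measure break levels separately, using the unresected break bands in rad50S versions of each RED1 genotype. Resected DNA depends on both break number and tract length, and red1ycs4S makes somewhat fewer breaks.

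5. I will co-stain the spreads for Rfa2 and Zip1, code the slides and score at least 100 Zip1-positive nuclei per strain. The fraction with clumps gets its own column, apart from foci and tracks. Zip1 polycomplexes are separate structures and won't count. The rad50S slides will show what staining arises without resection.

6. If the group still wants intensities, I will try masking the clumps and give both masked and unmasked values. Masking is unproven as a resection assay, and it would remove real signal if these clumps hold some resected DNA.

My answer on resection will come from the blot and the break levels, so I am adding the DNA harvests to Monday's schedule.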